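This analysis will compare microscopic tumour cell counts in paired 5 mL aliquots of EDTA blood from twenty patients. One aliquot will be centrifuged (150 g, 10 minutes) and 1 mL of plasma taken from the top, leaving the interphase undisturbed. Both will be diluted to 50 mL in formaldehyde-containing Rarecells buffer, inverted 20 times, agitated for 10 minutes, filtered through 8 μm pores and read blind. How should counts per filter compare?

Nucleated cells are denser than plasma, so at 150 g tumour cells settle towards the buffy coat, leaving mainly platelets above. Losing them would require drawing from near the interphase, whereas only the top 1 mL of roughly 2.5 to 3 mL total plasma is taken. The spin is gentler than routine cell pelleting, making damage unlikely, and everything remaining is resuspended, fixed and filtered.

Counts per filter should therefore be about equal, with no volume correction, because each represents 5 mL of blood. Individual pairs will differ through sampling (roughly ±3 on a count of 10), but the twenty paired differences should centre near zero.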